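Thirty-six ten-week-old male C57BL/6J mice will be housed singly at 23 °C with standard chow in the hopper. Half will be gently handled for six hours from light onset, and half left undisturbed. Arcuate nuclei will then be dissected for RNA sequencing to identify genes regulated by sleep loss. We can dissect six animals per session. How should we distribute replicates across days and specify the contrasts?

The contrasts depend on whether the groups differ in one respect or two. When a treatment brings a second physiological change along in every treated animal, replication only estimates their combined effect more precisely, and blocking cannot pull them apart.

The possible passenger here is energy balance. Such mice can lose about 5% of their weight despite free chow, and the arcuate nucleus responds strongly to hunger, so fasting genes could enter your list as sleep genes. How much this contributes is untested. Nor do all laboratories see the same thing, as intake ranges from unchanged to more than doubled. Settle the groups before the calendar.

1. Pilot both conditions, measuring spillage-corrected intake. Compare each mouse's final weight with its mean at that hour on two baseline days.
2. Should intake rise, match it or withhold chow from both groups. A deficit is still possible, so inspect the weights too.
3. Should weight fall, pair-feeding won't suffice. Add undisturbed mice fasted over the same six hours, record their sleep, and adjust the restriction to match the loss. This matching is logical but not yet validated.
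4. With three groups, allocate twelve mice to each and collect two per group on each of six days, at the same circadian time and without refeeding.
5. Include day in the model, and contrast deprived mice directly with fed sleepers and with fasted sleepers. Prioritise genes that differ in both contrasts.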